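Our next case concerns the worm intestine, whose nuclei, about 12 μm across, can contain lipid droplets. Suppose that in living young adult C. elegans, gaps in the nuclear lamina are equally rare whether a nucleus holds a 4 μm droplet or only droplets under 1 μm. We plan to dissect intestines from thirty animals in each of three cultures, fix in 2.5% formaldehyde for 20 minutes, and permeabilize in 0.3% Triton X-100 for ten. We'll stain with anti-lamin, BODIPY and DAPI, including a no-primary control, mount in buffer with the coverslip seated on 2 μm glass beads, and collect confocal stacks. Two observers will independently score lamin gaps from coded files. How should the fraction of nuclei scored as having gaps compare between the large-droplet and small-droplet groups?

We might expect equal fractions, but we must ask what fits under the coverslip. Seating it on 2 μm beads flattens a 12 μm nucleus to a sixth of its height or less. Droplets under 1 μm still fit, whereas a 4 μm droplet must spread sideways, pressing against the lamina. Fixation crosslinks proteins but leaves the oil deformable and the lamina able to tear. Coded scoring and the no-primary control cannot distinguish these tears from natural gaps, so we should use spacers thicker than the intestine, roughly 30–50 μm. As mounted, we will probably score more gaps in the large-droplet group, a difference created by our own compression.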